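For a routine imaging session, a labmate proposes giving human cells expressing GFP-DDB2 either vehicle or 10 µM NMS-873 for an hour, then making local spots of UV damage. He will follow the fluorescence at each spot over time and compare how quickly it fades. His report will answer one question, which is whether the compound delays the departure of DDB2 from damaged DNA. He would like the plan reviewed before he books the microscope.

He should run the experiment as written, including the pretreatment. His question concerns the drug's effect on clearance, and following GFP-DDB2 at damage sites with and without the drug answers it directly.

Pretreatment becomes a problem when a p97 or proteasome inhibitor is used to collect ubiquitin conjugates, because it can suppress the ubiquitylation of DDB2 that UV normally induces. That outcome is not uniform across labs. Someone measuring the modification should therefore check vehicle against inhibitor in both irradiated and unirradiated cells, and abandon pretreatment if the induced signal decreases.

This report will neither infer ubiquitylation from spot brightness nor blame a later repair defect on retention. A delay caused by NMS-873 is still a delay, whatever happens to ubiquitin along the way, so he needs no additional blots. Removing the drug would remove the very treatment he wants to examine.

He can book the microscope, use the same damage and imaging settings for both groups, and report whether the spots fade more slowly with NMS-873.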